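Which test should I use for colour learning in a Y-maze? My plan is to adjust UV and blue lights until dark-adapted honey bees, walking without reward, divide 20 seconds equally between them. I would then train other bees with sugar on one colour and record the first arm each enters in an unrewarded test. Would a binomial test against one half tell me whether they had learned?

No, because one half is the wrong baseline. With lights matched that way, only about a third of untrained bees enter UV first. When both colours are new, UV overtakes around the middle of the trial, which is how the totals come out equal. Bees rewarded on blue could pass your test having learned nothing, while real learning of UV could look like chance.

Since you will score first entries, calibrate on those. Fix the trial length and count first entries at several intensity ratios. Start by brightening UV, although that is an unproven fix and may leave bees spending extra time there. Confirm your chosen setting in fresh bees, looking separately at first choices and at occupancy in each second.

Most importantly, run controls that see the same lights just as often and for just as long, without the colour being paired with sugar. Naive bees won't do, since a few brief exposures alone reduce time in a colour relative to a novel one. Then compare trained and control first-entry counts with Fisher's exact test.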